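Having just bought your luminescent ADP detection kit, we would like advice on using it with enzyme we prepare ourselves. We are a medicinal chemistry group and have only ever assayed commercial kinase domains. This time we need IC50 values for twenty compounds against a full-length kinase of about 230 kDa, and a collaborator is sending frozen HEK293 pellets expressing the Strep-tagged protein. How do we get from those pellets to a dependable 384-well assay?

Purify the kinase on Strep-Tactin, then establish that the activity is really its own. The assay detects ADP from any source, so co-purifying chaperones and kinases are your main risk. Ask your collaborator now for kinase-dead pellets to process alongside.

1. Lyse on ice in five to ten volumes of 50 mM HEPES pH 8, 150 mM NaCl, 10% glycerol, 0.5% NP-40 and 1 mM DTT with protease inhibitors. Add avidin to block biotin, and clear at 20,000 g for 30 minutes.

2. Bind for one to two hours at 4 °C. Wash with 500 mM NaCl, then 2 mM ATP with 10 mM magnesium chloride to release chaperones, then extensively without nucleotide.

3. Elute with 2.5 to 5 mM desthiobiotin, or 50 mM biotin for XT resin. Check integrity and concentration on a Coomassie gel against BSA. Yields may be only tens of micrograms, so pool one batch and snap-freeze single-use aliquots.

4. Set up 5 µl reactions in white low-volume plates with a known substrate, 40 mM Tris pH 7.5, 10 mM magnesium chloride, 0.1 mg/ml BSA, 1 mM DTT and 0.01% Triton. Use ultrapure ATP to keep background low.

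5. Titrate enzyme and time, measure the ATP Km, and work near it at about 10% conversion, judged against ADP/ATP standards. The kinase-dead preparation should be nearly inactive, and a selective inhibitor should remove almost all signal.

6. Once Z′ exceeds 0.5, run ten-point, threefold dilutions in duplicate at 1% DMSO, preincubating for 20 minutes. Twenty compounds plus controls fit on two plates. Repeat on three days, and counterscreen against ADP/ATP without enzyme to catch detection interference.

If background ATPase activity persists, add size exclusion or measure substrate phosphorylation directly. If the protein is clean but inactive, check whether it needs activating phosphorylation or a partner, since full-length kinases are often autoinhibited.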